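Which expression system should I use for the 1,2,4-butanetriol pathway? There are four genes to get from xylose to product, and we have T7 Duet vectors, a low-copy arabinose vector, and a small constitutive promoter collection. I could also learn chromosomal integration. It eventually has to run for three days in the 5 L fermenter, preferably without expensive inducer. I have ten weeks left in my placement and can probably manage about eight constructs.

Use the constitutive promoters on a low-copy backbone. They need no inducer and, at moderate strength, should last three days better than T7. Arabinose adds cost and can repress xylose uptake.

Build six variants, with xylose dehydrogenase weak or medium and the other three genes in an operon at three strengths. Put the dehydratase first, since it often limits flux. Keep two constructs for fixes, and use a xylA knockout host if available.

By week six, passage the best two for about 30 generations without antibiotic and recheck titer and plasmid retention, leaving time for two fermentations.

If constitutive constructs grow badly or keep mutating, fall back on the arabinose vector in a host that cannot consume arabinose. I'd skip learning integration with only ten weeks left.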